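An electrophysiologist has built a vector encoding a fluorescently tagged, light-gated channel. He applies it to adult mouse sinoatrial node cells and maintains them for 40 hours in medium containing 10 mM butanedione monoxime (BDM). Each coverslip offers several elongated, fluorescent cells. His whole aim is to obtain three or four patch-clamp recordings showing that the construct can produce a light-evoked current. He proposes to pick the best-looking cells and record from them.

The deciding detail is that he needs only three or four good cells. He is asking whether a construct can work, and the answer does not depend on those cells representing the dish.

Choosing attractive cells misleads when they are offered as evidence that a population has been preserved. Across whole fields, these cells become shorter and rounder by 40 hours in BDM, as they do with no uncoupler, and only a few retain their original appearance. Population work is better served by 20 µM (S)-nitro-blebbistatin, which protects length and spindle fraction alike. Plain blebbistatin at about 6.5 µM protects length with a small loss of spindles. Experience is mixed across laboratories, so check random fields in your own cultures before claiming preservation.

He makes no such claim, and his coverslips already hold enough candidates. He can keep his medium and record in the usual way.

1. Move a coverslip to the chamber and superfuse it with drug-free Tyrode's solution to wash out the BDM.
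2. Choose an elongated, fluorescent cell with a smooth membrane, keeping illumination brief.
3. Form a gigaohm seal, enter the whole-cell configuration, and confirm that leak and access resistance are stable.
4. Hold the cell at a voltage well away from the channel's expected reversal potential, and record a baseline in darkness.
5. Deliver light pulses at the activating wavelength, allowing recovery between them, and look for a repeatable current timed to each pulse.
6. Apply the same protocol to a cell that received no vector, to exclude a light artifact.
7. Repeat on the remaining chosen cells, and state that they were selected for shape and fluorescence.

Reproducible currents confined to the expressing cells would answer his question.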